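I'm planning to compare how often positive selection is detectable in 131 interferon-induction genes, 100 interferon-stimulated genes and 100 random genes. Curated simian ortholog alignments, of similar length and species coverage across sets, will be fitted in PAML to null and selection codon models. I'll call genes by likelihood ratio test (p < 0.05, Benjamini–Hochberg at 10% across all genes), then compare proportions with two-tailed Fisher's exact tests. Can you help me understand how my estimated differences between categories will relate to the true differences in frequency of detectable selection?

Codon models work best on sequences with enough substitutions to inform the fit, but not so many that alignment fails or synonymous sites saturate. Simian orthologs lie towards the shallow end of that range, so weak or brief selection will often be missed. That would matter for estimating all positive selection, but the target here is detectable selection. Similar lengths and species coverage give the sets broadly comparable opportunities for detection.

The models also assume homologous codons sharing one tree. Misalignment or gene conversion among paralogs, plausible in some interferon-stimulated families, can mimic selection. However, creating a ten-point difference would take about ten extra false calls concentrated in one set. With curated, closely related orthologs, a few affected genes are more plausible.

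The estimated differences should therefore track the true differences in detectable selection in both direction and approximate size, without substantial systematic distortion. The pooled Benjamini–Hochberg procedure applies one threshold to every category, and Fisher's test suits the resulting counts. If call rates are around 20%, each difference will carry a 95% margin of roughly 11 percentage points, so large contrasts should be evident while modest ones may remain unresolved.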